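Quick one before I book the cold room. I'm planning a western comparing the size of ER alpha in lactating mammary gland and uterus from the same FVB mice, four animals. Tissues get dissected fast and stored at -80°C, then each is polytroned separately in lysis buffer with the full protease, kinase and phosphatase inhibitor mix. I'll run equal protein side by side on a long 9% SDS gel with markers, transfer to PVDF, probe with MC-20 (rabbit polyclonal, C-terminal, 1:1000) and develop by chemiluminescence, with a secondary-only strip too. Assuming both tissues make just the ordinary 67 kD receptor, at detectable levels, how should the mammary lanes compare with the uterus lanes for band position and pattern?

Your film will report anything MC-20 or the secondary binds, positioned by its mobility in that particular lysate. One way to get a misleading band is for mammary proteases to clip the receptor during homogenization, leaving a shorter piece with the C-terminal epitope. That would require substantial cleavage despite fast dissection, cold handling and a full inhibitor mix, so I think it unlikely to change the pattern.

Lactating gland also brings milk and serum proteins. Caseins run well below the receptor but dilute it at equal protein loading. Albumin runs almost on top of it and, if heavily loaded, can nudge or flatten the band. That, like a phosphorylation difference, should cause at most a slight offset.

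Even with no receptor present, you could see bands from endogenous immunoglobulin or polyclonal cross-reactivity. Your secondary-only strip reveals the former but not the latter, so an extra band would need a second antibody against another epitope before you called it an isoform. Neither should hide a detectable band at 67 kD.

On your assumption, expect one main band at about 67 kD in both tissues, at essentially the same position in all four mice and probably fainter in mammary gland, with no prominent smaller mammary product. Go ahead and book the cold room. If a slight offset appears, run the two lysates mixed in one lane: a loading effect should give one band, whereas a real, resolvable mobility difference should give a doublet.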